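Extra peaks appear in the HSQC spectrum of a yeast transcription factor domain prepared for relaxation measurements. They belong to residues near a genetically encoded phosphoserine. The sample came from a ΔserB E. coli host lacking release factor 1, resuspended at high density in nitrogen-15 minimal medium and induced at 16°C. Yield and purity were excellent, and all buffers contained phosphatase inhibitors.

Remake the sample from a dilute, warm culture grown directly in complete labelled medium. Use a 1% inoculum, induce at OD600 0.6–0.8 and keep it at 37°C, or as low as 25°C if solubility demands. Crowded, chilled cultures of this host can misread most amber codons, producing abundant substituted protein with its own peaks. Inhibitors cannot protect phosphate that was never installed. Because extra peaks have other causes and this remedy is not established for every site, compare both preparations by Phos-tag and use mass spectrometry to identify the residue.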